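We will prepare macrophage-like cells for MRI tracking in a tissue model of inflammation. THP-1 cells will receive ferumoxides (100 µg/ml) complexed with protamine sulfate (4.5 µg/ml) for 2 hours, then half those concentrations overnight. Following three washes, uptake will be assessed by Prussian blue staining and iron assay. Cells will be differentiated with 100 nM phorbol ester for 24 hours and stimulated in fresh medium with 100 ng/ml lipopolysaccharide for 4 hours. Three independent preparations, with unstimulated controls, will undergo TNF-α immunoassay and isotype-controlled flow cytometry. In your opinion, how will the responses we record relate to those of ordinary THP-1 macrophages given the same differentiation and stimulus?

The main question is whether the ingested iron becomes chemically available quickly enough to alter signalling. Free iron can affect oxidative stress and NF-κB activity, but ferumoxides is dextran-coated iron oxide that sits in endosomes and lysosomes and dissolves over days to weeks. During your roughly two-day procedure, most should remain particulate, with ferritin buffering much of what is released. Any effect would also have to be substantial to show against 100 nM phorbol ester followed by 100 ng/ml lipopolysaccharide, both strong stimuli. Subtle priming would matter more with a threshold dose or much longer culture, and your unstimulated cells should reveal overt activation.

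Residual complexes could also interfere with the readouts. However, three washes and fresh stimulation medium leave little to disturb a TNF-α immunoassay. Internalised particles will probably raise side scatter, so your gates need to include the more granular cells, but this should not materially change specific antibody staining.

I would expect your labelled cells to respond much like ordinary THP-1 macrophages. They should adhere and differentiate normally, release a similarly large amount of TNF-α over their unstimulated baseline, and show comparable surface markers, with any differences probably within the variation between preparations. Markers that need longer than four hours to rise will change little in either case. Running unlabelled cells alongside each preparation will let you document that similarity, although three preparations cannot exclude a small shift.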